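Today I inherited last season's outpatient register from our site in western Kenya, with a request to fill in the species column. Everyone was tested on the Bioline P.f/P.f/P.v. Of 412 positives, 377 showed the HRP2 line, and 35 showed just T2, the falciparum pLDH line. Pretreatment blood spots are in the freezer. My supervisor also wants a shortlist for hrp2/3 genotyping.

A lone T2 seems to be what P. malariae and P. ovale usually produce on this cassette, despite the line's name. Entering those 35 as even presumptive falciparum could therefore hide other species and invent deletion suspects. I will enter "malaria positive, species unresolved", leave them out of the falciparum count, and run four-species PCR on their spots. Only confirmed falciparum makes the shortlist, and anyone with ovale needs recalling about relapse prevention. Not every laboratory sees this cross-reaction, so I will check it by comparing our own patterns with PCR.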